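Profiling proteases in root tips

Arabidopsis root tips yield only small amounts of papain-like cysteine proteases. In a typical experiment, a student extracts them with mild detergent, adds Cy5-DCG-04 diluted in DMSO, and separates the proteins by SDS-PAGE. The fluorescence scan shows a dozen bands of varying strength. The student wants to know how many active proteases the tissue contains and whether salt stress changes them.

Many such bands may be nonspecific, because the standard probe is an ethyl ester that extracts may hydrolyse poorly. Inhibitor controls expose this background but leave it covering faint targets. The remedy is to prepare the free acid. Immediately before labelling, incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour. Then use it at 1 µM in extract buffered at pH 5.5 with DTT. The benefit is not established for plants, so run acid beside ester, each with and without E-64, and score only inhibitor-sensitive bands.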